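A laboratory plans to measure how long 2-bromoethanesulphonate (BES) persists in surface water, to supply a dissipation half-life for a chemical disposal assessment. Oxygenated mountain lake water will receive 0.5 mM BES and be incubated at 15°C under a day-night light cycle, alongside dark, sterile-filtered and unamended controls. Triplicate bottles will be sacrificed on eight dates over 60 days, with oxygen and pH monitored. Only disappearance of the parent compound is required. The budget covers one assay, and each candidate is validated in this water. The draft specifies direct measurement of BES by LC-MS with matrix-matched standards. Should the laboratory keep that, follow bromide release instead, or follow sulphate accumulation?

The assessment needs the rate at which the parent compound disappears, so what matters is how closely each signal follows that.

Halide release works well in dehalogenation experiments where breaking the carbon-halogen bond is the first step and the freed ion stays in solution. That could hold for BES, since hydrolysis or other substitution would liberate bromide. But illuminated lake water with its own microbes offers several possible routes, and any that left bromine on an organic product would remove BES without a matching signal. Bromide could then overstate persistence, and at best it would tell you what measuring BES already does.

Sulphate accumulation works when organisms consume a sulphonate for carbon and excrete the surplus sulphur. Here BES could become isethionate and stop there, with the parent gone and no sulphate formed. Some sulphur could also enter biomass. Validation in this water shows that either ion can be measured accurately, but cannot establish that one ion appears for each molecule lost.

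LC-MS depends on the compound ionizing predictably and on the standards behaving like the samples. BES is a ready-made anion, and 0.5 mM is roughly 100 mg per litre, which should leave ample room to dilute and still follow several half-lives. Poor retention and ion suppression are the usual worries with something so small and polar, but your validation and matrix-matched standards address them. A charged, very soluble sulphonate will not evaporate and has little tendency to stick to bottles, so physical loss is unlikely to masquerade as degradation.

BES is best known as a methanogenesis inhibitor in anoxic sludge and sediment, and its behaviour there may not carry over to an oxygenated lake. Your design borrows no rate or pathway from that setting, though. Oxygen is monitored, the dark and filtered controls help separate light from biology, and sacrificing bottles avoids repeated disturbance. If little disappears, a half-life exceeding 60 days under these conditions is still a usable result, and neither ion would define it more directly.

Keep the LC-MS measurement and run the study as drafted.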